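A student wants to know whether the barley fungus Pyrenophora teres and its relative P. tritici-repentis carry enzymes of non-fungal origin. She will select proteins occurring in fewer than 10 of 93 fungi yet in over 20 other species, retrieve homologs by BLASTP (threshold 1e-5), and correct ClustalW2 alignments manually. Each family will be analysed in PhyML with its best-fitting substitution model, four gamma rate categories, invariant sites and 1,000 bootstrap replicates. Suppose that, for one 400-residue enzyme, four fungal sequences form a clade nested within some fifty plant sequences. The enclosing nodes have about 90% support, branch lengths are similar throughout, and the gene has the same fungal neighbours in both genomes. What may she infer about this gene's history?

A tree responds to patterns of shared amino acid substitutions, so the question is what besides descent from a plant gene could place these four sequences among plants. Under ordinary vertical inheritance, the fungal copies should fall outside the plant radiation, on a branch reflecting the ancient separation of the kingdoms. Nesting could still arise from an ancestral gene family, but that would require old duplications followed by many losses across fungi and other eukaryotes. With a sensibly rooted tree, one transfer is far more economical.

The placement could also be an artefact of the method, since bootstrapping measures consistency under a model and can support a systematic error. The usual cause is attraction between long branches or between sequences of similarly biased composition. Here branch lengths are similar, rate variation is modelled, and 400 residues provide reasonable information. A bias would have to pull the fungi across several well-supported nodes while leaving no unusually long branch, which is unlikely. Comparison with a tree constrained to keep plants monophyletic would quantify the preference, but there is little reason to expect a reversal.

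Host DNA in an assembly would also give a plant-like sequence. However, contaminants should sit beside their respective cereal sources and lack fungal flanking genes. A distinct fungal clade, with the same fungal neighbours in two genomes, effectively excludes this explanation.

She may therefore infer that the gene was most likely acquired horizontally from a plant lineage and was already at this locus in the common ancestor of P. teres and P. tritici-repentis. If the other two sequences come from other fungi, the acquisition may be older, or the gene may have passed between fungi afterwards. The result does not identify barley or wheat as the donor, or show that the enzyme contributes to infection.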